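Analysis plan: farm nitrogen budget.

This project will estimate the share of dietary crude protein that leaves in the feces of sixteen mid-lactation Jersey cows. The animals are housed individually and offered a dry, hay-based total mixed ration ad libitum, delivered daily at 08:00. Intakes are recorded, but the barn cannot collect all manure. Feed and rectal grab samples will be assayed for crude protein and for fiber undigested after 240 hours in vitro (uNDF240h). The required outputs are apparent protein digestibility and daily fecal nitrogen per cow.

**Rationale.** The collection hour is fixed in advance because fecal uNDF240h follows a daily cycle. Under this feeding routine, the marker and calculated fiber digestibility tend to be lowest 0–4 hours after delivery and near their maximum at 12 hours. Protein digestibility also depends on sampling time. Collecting at one convenient hour could bias the whole budget, however many cows were included.

**Step 1. Collect.** On three consecutive days, sample each cow at 20:00 and at the following 08:00 delivery. These 12- and 24-hour samples should roughly balance peak against trough. Record actual delivery times, move collections to match, and sample the ration daily.

**Step 2. Prepare.** Dry and grind the feces. Pool equal dry weights within each cow and sampling hour, giving two composites per cow.

**Step 3. Calculate.** For each composite, use dry matter concentrations:

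Protein digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal protein / diet protein)]

Average each cow's two results. Daily fecal nitrogen equals nitrogen intake × (1 − digestibility / 100).

**Step 4. Verify.** The schedule has only limited support, from Holsteins, and protein may not follow fiber exactly. Before the main collection, sample several of these Jerseys every 2–3 hours around the clock over three days. Pool equal dry weights by cow, and compare each composite's result with that cow's paired estimate. If the differences consistently share one sign, change the hours or use full-day composites throughout.

**Step 5. Handle departures.** If staffing permits only one daily visit, collect at 16:00, eight hours after feeding, and verify that time in the same way. If silage or a second delivery is introduced, measure the daily curve before continuing.

**Step 6. Report.** Give the mean, the variation among cows and the hours since feeding. Apply no fixed timing correction, and state that accuracy against total fecal collection remains untested.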